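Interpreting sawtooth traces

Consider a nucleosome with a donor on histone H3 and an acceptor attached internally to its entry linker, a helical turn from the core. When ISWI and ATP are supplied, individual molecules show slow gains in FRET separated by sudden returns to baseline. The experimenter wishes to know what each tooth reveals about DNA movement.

Reading each tooth as translocation and reversal is premature. The acceptor may resist entering the core, making DNA slip back. Slide labelled and unlabelled nucleosomes under matched conditions and calculate, from a native gel, fraction shifted = product intensity / total nucleosome intensity. A deficit with the label means the teeth may be abortive attempts.

Next, image with enzyme but without ATP, since binding can generate around half the rise and as many resets. Only the surplus counts as ATP-driven. Support for obstruction is sparse and varies among laboratories, so test each construct.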